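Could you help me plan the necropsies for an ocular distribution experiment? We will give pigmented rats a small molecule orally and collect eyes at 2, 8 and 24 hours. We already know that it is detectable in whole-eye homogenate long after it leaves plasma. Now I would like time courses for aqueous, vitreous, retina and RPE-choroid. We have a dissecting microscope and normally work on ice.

Pigmented tissue can hold a drug at a hundred times its retinal concentration, so 1% carryover can double a retinal reading. Your compound's persistence hints at melanin binding, and dissecting on ice could give you a retinal curve that really follows pigment. I would firm the eyes first.

1. Collect aqueous and vitreous immediately after death, before removing the globe, and freeze them.
2. Immerse each trimmed eye in 2 mL of room-temperature 10% neutral buffered formalin for 90 minutes. Stagger the necropsies to keep that interval constant.
3. Blot, remove the front of the eye and remaining vitreous, and quarter the cup. Ease off the retina, discard heavily pigmented pieces, and strip the RPE-choroid from the sclera.
4. Inspect representative pieces histologically. Weigh the rest and extract with a solvent tested on melanin-bound drug.

Losses should be modest in pigmented animals, whereas albino tissue may read a third to a half low. Support for this is limited, so begin by comparing fixed and fresh partner eyes, leaving the posterior layers together. Agreement supports overall retention, though drug could still shift between layers.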